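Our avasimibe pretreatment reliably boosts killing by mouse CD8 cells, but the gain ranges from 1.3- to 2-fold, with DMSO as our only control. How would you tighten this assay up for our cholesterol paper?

The biggest improvement would be showing that the effect depends on ACAT1, since avasimibe has other targets and DMSO only controls for solvent. I'd knock out Soat1 with Cas9 RNPs, using two guides and a non-targeting control, and test each population with and without drug. Knockout should improve killing and leave little for avasimibe to add. Take care when ordering, because the gene called Acat1 encodes an unrelated mitochondrial enzyme. If editing isn't practical, a second inhibitor such as pactimibe or Sandoz 58-035 gives useful, though weaker, support.

Next, exclude effects on the targets. Wash the T cells two or three times after pretreatment, recount, and plate equal live numbers. Include targets alone, targets with final-wash supernatant, and antigen-negative targets with T cells. A titration from about 0.1 to 3 µM, at constant DMSO of 0.1% or less, will show whether the gain occurs at doses that preserve viability.

Your 1.3- to 2-fold spread is ordinary for primary cells and may largely reflect baseline killing, since 60% lysis cannot double. Plot your existing gains against control killing to check. Then fix the day after activation, IL-2 dose, pretreatment time and serum lot, as serum supplies cholesterol. Run effector-to-target ratios from roughly 0.3:1 to 10:1 in triplicate, splitting each mouse's cells between treatments. About five or six mice across three experiments is a reasonable start. Compare the paired curves, with the mouse as your replicate.

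Avasimibe can also alter membrane lipids by suppressing glucosylceramide synthase in activated human CD4 cells. Mouse CD8 cells may differ, so check for a lower plasma membrane hexosylceramide-to-ceramide ratio with each inhibitor. If the selective synthase inhibitor eliglustat boosts killing and pactimibe doesn't, despite depleting esters as much as avasimibe, favour the synthase. D-PDMP has too many off-target effects to settle this.

Finally, connect the killing to cholesterol. Confirm that esterification falls at your working dose, and measure accessible plasma membrane cholesterol with ALOD4, or free cholesterol with filipin imaging. Reversing the gain with brief, mild methyl-β-cyclodextrin treatment would strengthen the case, provided you titrate cholesterol back to control levels, since heavier depletion impairs killing anyway. If time is short, prioritise the knockout and the membrane measurements.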